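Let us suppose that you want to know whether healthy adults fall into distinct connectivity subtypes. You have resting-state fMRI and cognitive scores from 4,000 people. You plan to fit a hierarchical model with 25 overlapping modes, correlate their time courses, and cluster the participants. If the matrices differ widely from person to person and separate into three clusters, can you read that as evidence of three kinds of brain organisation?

The number to notice is 25. Modes that coarse merge temporally distinct subcomponents, and a single time course cannot represent several signals. In a cohort like yours, 100–150 modes can make connectivity far more alike across people, so the differences you are clustering may depend on the scale. We do not know whether the finer fit removes spurious edges or just draws everyone toward the group prior. Neither picture is automatically the true one.

Here is a reasonable procedure, although its settings and selection rule are not proven to be best. First, smooth at 5 mm FWHM and fit both 25 and 150 modes using stochastic PROFUMO, leaving some participants out for a later check. Allow the large fit four to nine days on 10 cores, with 90–100 GB of memory.

Second, count the modes that are neither empty nor artefacts, in the group and in individuals. Classic PROFUMO can leave only about 40, and switching versions may not cure that. Take subject-to-group map similarity under about 0.1 as noise, and over 0.99 as reversion to the prior. If few extras survive, review smoothing, its uniformity across cortex and subcortex, and any subject-level SVD reduction, or retain 25.

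Third, pair the maps, keeping matched modes, added modes and the edges joining them. Compute partial correlations with a Tikhonov parameter of 0.01 and Fisher-transform them.

Fourth, and most importantly, compare cross-validated prediction of a score that plays no role in your subtyping.

Finally, because your claim concerns how alike people are, regress both map sets onto split halves of the held-out participants' scans, without the connectivity prior. Compare consistency and identification of individuals, using all edges and then matched modes only. If the gain vanishes or identification suffers, give consistency no weight.

Then cluster the better-predicting fit, and make no claim about three subtypes unless they hold up there.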